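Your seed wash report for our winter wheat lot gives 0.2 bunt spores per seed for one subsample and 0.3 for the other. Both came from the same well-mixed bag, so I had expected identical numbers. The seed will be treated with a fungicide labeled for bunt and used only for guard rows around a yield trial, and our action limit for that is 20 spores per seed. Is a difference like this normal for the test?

Yes, that difference is normal. The test counts spores in a small portion of the wash liquid, and at these levels only a few are seen, so one or two extra spores can move the result from 0.2 to 0.3. Spores also cling unevenly to seeds, even in a well-mixed bag.

The higher result is still more than 60 times below your limit of 20 spores per seed, so there is no need to retest. Treat the seed at the label rate, with even coverage, and sow your guard rows as planned.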